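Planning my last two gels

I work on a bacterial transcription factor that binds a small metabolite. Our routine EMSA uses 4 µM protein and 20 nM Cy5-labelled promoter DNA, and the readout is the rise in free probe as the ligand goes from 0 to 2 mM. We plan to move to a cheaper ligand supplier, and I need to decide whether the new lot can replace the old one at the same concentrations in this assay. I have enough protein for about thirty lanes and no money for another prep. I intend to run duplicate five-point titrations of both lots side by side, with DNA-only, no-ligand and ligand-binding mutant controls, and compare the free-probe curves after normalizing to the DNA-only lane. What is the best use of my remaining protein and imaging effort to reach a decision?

Your decision only requires the two lots to behave alike in this particular assay, and a side-by-side titration tests exactly that. The lane count works too. Two lots at five concentrations in duplicate take twenty lanes, leaving about ten for the controls, and the DNA-only lanes cost no protein.

Having 4 µM protein over 20 nM probe could look like a problem, since much of the protein may have to bind ligand before any DNA comes free. That would complicate extracting a binding constant, but you are not trying to do so. Both lots face the same protein excess, and these are the conditions in which you will use the replacement. Lowering the protein would stretch your supply while testing a different assay.

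A cheaper lot might contain less active compound, or carry salt or acid that disrupts the complex. Lower potency should shift the curve, which your intermediate concentrations can reveal even if both lots reach the same plateau. Nonspecific disruption should also release DNA from the ligand-binding mutant, so you already have the relevant control.

Free probe is a sensible thing to quantify, because shifted complexes can smear or stick in the wells, while the free band is usually well defined. The DNA-only lane gives you the reference for complete release, and the no-ligand lane gives you the starting point. Some complex may dissociate during the run, but that should affect both lots similarly on the same gel. Duplicates will not establish that the lots match within a few percent, though I would be fairly confident of their catching a difference large enough to disturb a routine EMSA.

Go ahead as planned, with one full replicate of both lots and the controls on each gel, and quantify the free bands from an unsaturated scan. If the curves agree through the rising portion about as closely as the duplicates do, and the mutant stays bound with both lots, switch suppliers at the same concentrations. If the new lot is consistently displaced or releases the mutant, do not treat it as a direct replacement.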